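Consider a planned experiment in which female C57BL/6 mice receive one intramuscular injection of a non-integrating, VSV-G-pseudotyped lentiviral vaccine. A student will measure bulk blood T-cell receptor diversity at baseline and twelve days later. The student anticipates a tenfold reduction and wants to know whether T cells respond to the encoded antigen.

**Would that reduction answer the student's question?**
It would not, because vector carrying no antigen lowers diversity about as far.

**What must be added?**
The student must sequence mice given empty vector, keeping production, dose, route, schedule, RNA input and depth the same.

**Which results can be credited to the antigen?**
Look for a larger combined share of clonotypes above 1%, typically about fourfold, and for individual β-chain segment biases recurring only with vaccine. Credit only differences from the control that stand out against variation between mice.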